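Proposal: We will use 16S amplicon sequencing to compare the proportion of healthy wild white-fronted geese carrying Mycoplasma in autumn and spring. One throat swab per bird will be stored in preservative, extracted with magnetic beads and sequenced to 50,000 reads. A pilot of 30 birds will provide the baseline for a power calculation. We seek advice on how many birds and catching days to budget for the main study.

Review: The budget will rest on a pilot that examines just one body site. Wherever organisms are concentrated somewhere other than the place sampled, such a pilot measures their occasional appearance away from home. Extra replicates make that misleading figure more precise, and an instrument that reads every taxon still cannot read DNA that was never collected.

The throat suits the well-known airway mycoplasmas of poultry, but goose species favour the cloaca and reproductive tract. I would expect only a bird or two in this pilot to register, perhaps none. The calculation would then demand many catching days to study a supposedly rare organism, and any seasonal difference would describe throats alone.

Settle the site before the numbers. In apparently healthy wild geese, genus-level PCR finds Mycoplasma in something like three quarters of cloacal swabs and only a few per cent of throat swabs. The evidence is limited and comes mostly from shot birds, and sequencing may differ in sensitivity, so those figures should not replace a pilot.

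Run the pilot on cloacal swabs, rotated against the lining 1–2 cm inside the vent and frozen the same day. Test the extracts by genus-specific PCR with an internal control to see whether sequencing overlooks positives. Then calculate bird numbers and catching days from the cloacal rate, and sample that site in both seasons.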